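A preparation that removes one kind of material preferentially leaves a distorted sample. I've been reading about retinas dissected to lie flat for cell counting. Dissection trims away the sparsely populated rim, so total counts read low and density reads high, however carefully one counts. The error precedes the microscope.

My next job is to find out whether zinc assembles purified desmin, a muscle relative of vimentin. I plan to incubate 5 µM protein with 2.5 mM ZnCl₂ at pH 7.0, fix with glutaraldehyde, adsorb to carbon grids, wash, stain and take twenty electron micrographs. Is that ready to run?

Adsorption and washing could select among structures as dissection selects among regions, with the largest assemblies as my missing rim. Vimentin in zinc forms bundles visible by light microscopy while its grids show only scattered, irregular material, probably because the bundles aren't retained. For desmin that is only a suspicion, but I could wrongly report poor assembly.

I'll check by spinning a parallel reaction at 100,000 × g for 30 minutes and running both fractions on a gel. A substantial pellet alongside bare grids would suggest missed product. I'll keep grids for NaCl filaments, and assemble the zinc reaction directly on glass, covered, for 15 minutes. Then I'll image it unwashed by differential interference contrast, and by fluorescence with one-fifth labelled desmin.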